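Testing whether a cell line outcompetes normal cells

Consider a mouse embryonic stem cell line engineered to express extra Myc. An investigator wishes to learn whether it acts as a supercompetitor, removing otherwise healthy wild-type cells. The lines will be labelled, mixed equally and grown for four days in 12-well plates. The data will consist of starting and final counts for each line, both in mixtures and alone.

The number of cells seeded deserves attention first. Heavy seeding seems likely to sharpen competition, but it has the opposite effect when wild-type cells eliminate Bmpr1a−/− cells during differentiation. Findings on that trend differ among laboratories, and it is not established for supercompetition. It is therefore a possibility to test in the Myc experiment, where a negative result from crowded wells alone would be unconvincing.

Take 40,000 cells of each line per well as a provisional starting point. Prepare triplicate mixtures totalling 40,000, 80,000, 160,000 and 320,000 cells, with monocultures at each total, and feed them identically. The prospective losers here are the wild-type cells. Calculate their fold expansion as final divided by seeded number, then divide the coculture value by the corresponding monoculture value. A ratio below one indicates elimination.

An upward trend with density shows that crowding weakens elimination, although it does not identify the cause. If ratios are near one throughout, verify the cell state, the medium and a known competing pair. Otherwise, select a density that gives a low ratio and healthy monocultures.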